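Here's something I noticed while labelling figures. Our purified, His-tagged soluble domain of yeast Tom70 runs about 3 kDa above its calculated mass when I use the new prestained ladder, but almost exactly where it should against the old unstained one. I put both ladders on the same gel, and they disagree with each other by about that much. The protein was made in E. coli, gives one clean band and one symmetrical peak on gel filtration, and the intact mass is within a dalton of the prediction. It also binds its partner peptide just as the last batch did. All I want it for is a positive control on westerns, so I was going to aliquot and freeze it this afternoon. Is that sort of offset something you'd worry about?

No, I wouldn't worry, so go ahead and freeze it this afternoon. The offset comes from the ladder, as you showed by running both on one gel. The dyes on prestained markers alter their migration, so their stated sizes are approximate and shift with the gel and buffer system. An intact mass within a dalton is far stronger evidence than either ladder, and the gel filtration and binding agree with it.

For a western control, I'd make single-use aliquots in sample buffer at about 10 ng/µL and start with 5 to 20 ng per lane, since too much can swamp neighbouring lanes. Snap-freeze the rest concentrated in its native buffer and keep it at -80°C, in case you want it for binding assays later.

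On the figures, label the markers with their stated sizes and name the ladder in the legend. Remember that your soluble domain lacks the membrane anchor and carries a tag, so it needn't line up exactly with endogenous Tom70.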